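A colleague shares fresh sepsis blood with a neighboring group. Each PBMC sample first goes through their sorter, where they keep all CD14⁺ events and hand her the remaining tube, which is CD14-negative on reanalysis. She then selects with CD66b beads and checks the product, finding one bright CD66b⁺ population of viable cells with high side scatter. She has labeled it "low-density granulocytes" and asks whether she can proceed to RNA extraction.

**Review**

CD66b purity can mislead in sepsis when the starting PBMCs contain CD66b-low CD14⁺ monocytic cells, because the beads capture those along with granulocytes. Here, the CD14⁺ cells went to the neighboring group before any beads were added, and reanalysis confirmed their removal. That population was therefore unavailable for capture, and her single bright, high-scatter population can be read in the ordinary way. The label "low-density granulocytes" is appropriate, and no further purification is needed. She should record the purity and extract the RNA as planned.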